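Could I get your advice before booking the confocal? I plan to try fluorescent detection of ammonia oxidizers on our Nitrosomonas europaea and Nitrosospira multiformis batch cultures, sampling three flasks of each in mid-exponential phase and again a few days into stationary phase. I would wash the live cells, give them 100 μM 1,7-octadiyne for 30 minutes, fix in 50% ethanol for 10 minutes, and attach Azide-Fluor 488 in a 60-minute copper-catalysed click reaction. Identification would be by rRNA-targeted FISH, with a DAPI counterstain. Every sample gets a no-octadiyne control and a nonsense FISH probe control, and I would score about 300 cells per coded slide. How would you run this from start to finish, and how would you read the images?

Octadiyne only labels ammonia monooxygenase that is turning over, so my first thought is whether your stationary cells would stay dark. They would need to have lost nearly all activity, though, and these organisms keep functional enzyme through starvation much longer than a few days. I'd expect most to label at both times, perhaps more dimly later, so book the confocal.

I'd wash into fresh mineral medium near pH 7.8, give the octadiyne with good aeration, wash and fix. Then click with fresh ascorbate and a copper ligand, wash, hybridize with a Cy3 or Cy5 FISH probe, and finish with DAPI. Acquire the channels sequentially, keeping settings constant.

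For scoring, set the green threshold on the no-octadiyne slides and the FISH threshold on the nonsense probe. Pick your 300 cells in DAPI, then report the fraction of FISH-positive cells that are green, and their intensity, with flasks as replicates. Double positives are identified ammonia oxidizers with active enzyme, while FISH-only cells have activity below detection.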